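Confirmation tests for Legionella pneumophila are meant to establish whether a culture from water really is that organism. I've been reading that they require dependence on cysteine and clumping with antibody-coated beads. Some true isolates fail both, for reasons nobody knows, and so contamination is undercounted.

Something similar happens when rotary molecular motors are timed by tracking attached beads. Accepting only circular tracks throws out many working motors whose tracks are smudges, and can lower the speed estimate, possibly because wide orbits add drag. In both fields, a description of the familiar positive has become a condition for being counted.

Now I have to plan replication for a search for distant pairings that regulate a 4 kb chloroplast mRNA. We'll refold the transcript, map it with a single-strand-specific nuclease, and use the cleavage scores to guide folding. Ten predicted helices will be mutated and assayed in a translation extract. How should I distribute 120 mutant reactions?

Replicates only help candidates that get admitted, and admission here depends on looking paired in one preparation. Resistance to cleavage is my cysteine test, or my clean circle. I could measure ten stable helices precisely and miss the regulatory one. And whereas a smudged track still contains the rotation signal, my sample might lack the helix altogether, so reanalysis or repeat digestion can't exclude it.

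SHAPE restraints, which describe the main refolded form, can obscure functional long-range pairings, probably ones that are temporary or protein-assisted. That evidence is narrow, and I can only suspect the same of nuclease data.

To find out, I'll add a purely thermodynamic fold, with no distance limit in either run. As a first guess, I'll take four shared helices and three exclusive to each run, ranked within their groups. Cleavage or a nearby alternative partner won't disqualify the thermodynamic candidates. Two single mutants and a compensatory double per helix gives thirty constructs with four replicates each, plus separate wild-type controls. A working helix should give a double mutant clearly above both singles and the product of their relative activities.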